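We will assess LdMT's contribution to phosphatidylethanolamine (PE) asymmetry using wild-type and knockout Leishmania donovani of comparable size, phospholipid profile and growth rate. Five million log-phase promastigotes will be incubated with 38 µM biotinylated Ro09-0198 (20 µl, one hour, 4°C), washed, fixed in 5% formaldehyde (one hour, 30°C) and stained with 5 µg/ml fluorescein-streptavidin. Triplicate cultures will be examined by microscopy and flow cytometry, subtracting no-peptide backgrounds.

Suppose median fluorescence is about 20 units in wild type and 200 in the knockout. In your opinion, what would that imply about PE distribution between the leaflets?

The roughly tenfold higher signal suggests that the knockout exposes much more PE on its outer leaflet. Ro09-0198 binds PE, and incubation at 4°C suppresses endocytosis, so labelling before fixation should mainly reflect the cell surface.

The probe measures the amount of accessible PE, however, so a cell with more PE overall could look brighter without any change in asymmetry. To explain this result, the knockout would need something like ten times the surface area or membrane PE content. The strains have comparable sizes and phospholipid profiles, and any modest remaining difference would fall far short of that. Similar growth rates and log-phase sampling also make a stage-related change in composition unlikely.

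The redistribution reading therefore holds. Wild-type promastigotes keep most of their plasma membrane PE in the cytoplasmic leaflet, and losing LdMT shifts a substantially larger share to the outer leaflet, consistent with LdMT normally moving PE inward. Report this as about tenfold greater surface probe binding, indicating weakened PE asymmetry in the knockout.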